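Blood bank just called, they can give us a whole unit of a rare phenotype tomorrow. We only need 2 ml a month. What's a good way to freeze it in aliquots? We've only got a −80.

Assuming this is a red cell unit for lab use, I'd freeze it in high glycerol, about 40% w/v final, which keeps cells for ten years or more at −80. Low glycerol methods need liquid nitrogen. Ask the blood bank today whether they can glycerolize it or spare some Glycerolyte 57.

1. Keep this month's cells in the fridge and freeze the rest within a few days. Spin at about 1,500 g for 10 minutes and remove supernatant to reach a hematocrit of 75 to 80%.
2. Bring cells and Glycerolyte to room temperature. Working aseptically, allow about 2 volumes of Glycerolyte per volume of packed cells.
3. Add the first fifth slowly with constant swirling, rest 5 to 10 minutes, then gradually add the remainder. Rushing causes osmotic lysis.
4. Equilibrate for 15 minutes, spin, and remove supernatant to a hematocrit of about 60%.
5. Dispense 4.5 ml into 5 ml cryovials, each of which should yield roughly 2 ml of packed cells after losses. Expect around 60 vials.
6. Freeze upright in cardboard boxes at the back of the −80. You don't need controlled cooling.

To recover a vial, thaw at 37°C and transfer to a 50 ml tube. Add 1 ml of 12% NaCl dropwise with mixing, wait 3 to 5 minutes, then slowly add 20 ml of 1.6% NaCl. Spin, repeat the 1.6% wash, then wash in 0.9% saline until the supernatant is clear. Going straight into isotonic saline will lyse them. In Alsever's or a red cell preservative, they should keep for a week or two at 4°C.

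If you only need cells for serology, a reference lab's glycerol and citrate recipe is a good substitute for Glycerolyte.

Test thaw a pilot vial for recovery and antigen strength before committing the whole unit, and store some vials in someone else's freezer as insurance.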